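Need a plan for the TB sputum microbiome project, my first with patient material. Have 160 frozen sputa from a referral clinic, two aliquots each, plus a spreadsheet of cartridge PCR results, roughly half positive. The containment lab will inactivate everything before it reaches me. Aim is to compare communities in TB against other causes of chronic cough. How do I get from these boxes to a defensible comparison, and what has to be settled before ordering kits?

Settle who counts as not having TB first. Cartridge PCR misses some low-burden disease, especially with HIV, so ask for culture results, final diagnoses and follow-up. Define confirmed TB, TB reasonably excluded, and uncertain, keeping the last group (including unconfirmed trace calls) out of the main comparison. If those records don't exist, call the comparison PCR-positive versus PCR-negative. Get antibiotics, previous TB, HIV, age and smoking too, and confirm ethics coverage.

Before ordering, ask the containment lab whether the sputa are raw and exactly how they'll be inactivated. NALC-NaOH or cartridge reagent distorts communities, and their validated inactivation method must suit your kit and be identical for both groups. Have them process blanks alongside.

Pilot a bead-beating kit on about 12 samples and a whole-cell mock community, since mycobacteria are hard to lyse. Then extract one aliquot each, mixing groups across batches with blanks and a mock, and sequence 16S V4 to roughly 30,000 to 50,000 reads. Order about 25% extra for controls and repeats, and save the second aliquots for discrepancies.

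Prespecify the analysis, such as PERMANOVA and ANCOM-BC2 adjusted for batch and the main confounders. Expect few Mycobacterium reads even in confirmed cases, as 16S detects TB poorly and can't verify your groups.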